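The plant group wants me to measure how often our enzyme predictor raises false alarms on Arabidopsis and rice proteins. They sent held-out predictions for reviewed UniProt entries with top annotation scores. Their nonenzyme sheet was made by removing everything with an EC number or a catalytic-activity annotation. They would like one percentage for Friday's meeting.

That filter would let through a "probable glycosyltransferase" with both fields blank, and I would be counting a sensible prediction as an error. For microbial entries I would allow for roughly one in twenty to one in six showing signs of catalysis. That guide is thin, rests on annotations alone and may not hold for plants, so I need my own count.

I will hide the predictions and download current names, families, reactions, EC numbers, Gene Ontology terms and cautions for the whole sheet. Pseudokinases, other pseudoenzymes, inhibitors and noncatalytic subunits get screened first. Then explicit catalytic annotation earns "enzyme", a suggestive name or family earns "likely enzyme", and a known noncatalytic role with no catalytic evidence earns "nonenzyme". The rest are "uncertain". After spot-checking each grade, I will compare their sizes, mean probabilities and flagged fractions. An excess of calls in the first two would point toward the labels.

Friday's slide needs three percentages: calls among all proteins lacking enzyme annotation, among supported nonenzymes, and among supported plus uncertain proteins. The supported group alone may be too easy.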